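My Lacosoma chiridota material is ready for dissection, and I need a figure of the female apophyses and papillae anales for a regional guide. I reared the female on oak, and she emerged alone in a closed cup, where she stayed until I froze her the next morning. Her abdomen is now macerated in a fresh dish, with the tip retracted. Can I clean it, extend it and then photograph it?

A genitalia photograph shows the moth's own cuticle, plus whatever she acquired in life and retained through preparation. In mimallonids that have encountered males, this may include loose setae in pouches beside the papillae anales, apparently passed over during mating. Extension can dislodge most of that material, which is why a wild-caught female is worth imaging while retracted.

Your female emerged alone and stayed alone until frozen. She has no male setae to lose, so go ahead in the order you propose.

Brush away scales and remaining tissue in water or dilute ethanol. While the segments are soft, coax them rearward under the microscope until the papillae anales and both pairs of apophyses are clearly displayed. Spare any membranous sacs attached to the apophyses, since these belong to her anatomy. Stain lightly, submerge the preparation, and take focus-stacked ventral and dorsal photographs with a scale bar. Store it in glycerol, labeled to link it to the adult and her rearing record. The extended views will serve for your guide.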